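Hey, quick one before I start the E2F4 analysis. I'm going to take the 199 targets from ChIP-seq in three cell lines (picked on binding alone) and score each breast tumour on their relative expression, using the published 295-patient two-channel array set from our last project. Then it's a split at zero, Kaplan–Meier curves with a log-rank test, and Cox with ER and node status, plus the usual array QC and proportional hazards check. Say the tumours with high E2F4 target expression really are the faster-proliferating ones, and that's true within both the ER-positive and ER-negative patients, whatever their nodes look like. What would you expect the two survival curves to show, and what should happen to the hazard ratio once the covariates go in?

I'd expect the high-score curve to fall faster, probably with a clear log-rank difference. The hazard ratio should shrink somewhat after adjustment but stay above one.

Faster-proliferating breast tumours tend to relapse and kill earlier. High scores will be commoner among ER-negative tumours, so ER will absorb some of the effect, but your score also tracks proliferation within ER and node groups, leaving prognostic information that those covariates miss.

Could reusing this cohort manufacture the link? That would need a signature tuned to its outcomes, or array artefacts aligned with survival. Your genes were chosen on binding alone, your cutoff is fixed beforehand, and the score reflects real proliferation, so go ahead as planned.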